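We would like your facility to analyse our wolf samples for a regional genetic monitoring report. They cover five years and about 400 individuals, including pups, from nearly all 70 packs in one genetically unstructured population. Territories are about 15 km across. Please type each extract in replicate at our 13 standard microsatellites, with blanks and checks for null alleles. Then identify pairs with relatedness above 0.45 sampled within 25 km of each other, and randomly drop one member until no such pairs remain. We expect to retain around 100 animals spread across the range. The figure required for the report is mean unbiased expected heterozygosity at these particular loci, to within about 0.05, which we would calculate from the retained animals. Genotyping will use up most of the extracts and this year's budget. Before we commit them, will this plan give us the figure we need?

Expected heterozygosity is calculated from allele frequencies, so an error matters here only if it shifts those frequencies appreciably. Allelic dropout, false alleles and contamination can all produce wrong genotypes, but replicates and blanks address them. Null alleles would survive replication, and they are being checked separately. The few errors that remain should barely move a mean over 13 loci.

The relatedness filter deserves closer attention, because the same genotypes both select the animals and supply the answer. Thirteen microsatellites estimate relatedness noisily. Some true siblings will fall below 0.45, while some more distant pairs will exceed it by sharing alleles by chance. Removing animals for resembling one another can leave a sample that looks more diverse than the population, so a slight upward bias is plausible.

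Could that bias approach 0.05? If heterozygosity were 0.70, raising it to 0.75 would mean cutting the chance that two gene copies match by a sixth across the whole sample. Yet a 25 km radius reaches mainly an animal's own pack and its neighbours, a small share of the 70. Most pairs are never screened, most removals will be real family members whose alleles persist in their relatives, and the member dropped is chosen at random. With animals retained across one unstructured population, a shift of around 0.01 is much more plausible, although that is a rough judgement.

Discarding three quarters of the animals also costs little that is needed. One hundred wolves supply 200 gene copies per locus, giving a standard error of roughly 0.02 to 0.03 at a typical microsatellite and under 0.01 for the mean. Whether these loci represent the whole genome is irrelevant, since the report concerns these particular markers. Nor is the filtering irreversible, because all 400 genotypes will remain available after the extracts are gone.

The likely bias and sampling error together sit comfortably inside the tolerance. The plan is very likely to deliver the required figure, and the extracts can be committed to it as written.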